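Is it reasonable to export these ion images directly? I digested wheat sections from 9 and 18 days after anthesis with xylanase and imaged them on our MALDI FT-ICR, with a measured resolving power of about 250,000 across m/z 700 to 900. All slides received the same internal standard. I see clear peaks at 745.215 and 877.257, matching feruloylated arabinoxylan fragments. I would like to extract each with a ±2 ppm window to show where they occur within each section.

Yes, extract them as you propose and normalize to your internal standard.

The usual worry with wheat this young applies to instruments of lower resolution. Its heavily acetylated arabinoxylan gives strong ions at 743 and 875, and their second isotope peaks sit only about 0.01 Da above the feruloylated ones. A typical TOF blends each pair, so people using one add acetylxylan esterase to the digest to clear the overlap.

Separation requires a resolving power of around 70,000, and you have 250,000 at the relevant masses. Your peaks are therefore about 0.003 Da wide, and your extraction window extends less than 0.002 Da to either side. The acetylated isotopes fall well outside it. You need no additional enzyme, and subtracting an isotope contribution would wrongly remove real signal.

Carry out your normal calibration check so that the peaks stay inside the window across the whole image, then export the maps. State the resolving power and mass tolerance in the caption, and describe the images as relative distributions of the feruloylated fragments released by xylanase.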